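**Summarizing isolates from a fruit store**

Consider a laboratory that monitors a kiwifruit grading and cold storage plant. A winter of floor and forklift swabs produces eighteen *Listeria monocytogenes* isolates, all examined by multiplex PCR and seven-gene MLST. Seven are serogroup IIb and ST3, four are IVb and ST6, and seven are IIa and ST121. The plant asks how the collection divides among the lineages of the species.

Most analysts would begin by reading IIb and IVb as lineage I, and IIa as lineage II. For this collection, that reading is correct.

The conversion becomes unsafe when an isolate's genotype is unfamiliar. Serogrouping PCR cannot exclude lineages III and IV, and some members of lineage III, which can be frequent in fruit plants, possess ORF2819 and so appear as IIb. A new profile lying two or more loci from every known sequence type would therefore have to be placed on a tree with references from all four lineages.

Here, every isolate has an established sequence type whose ancestry is known. ST3 and ST6 belong to lineage I, ST121 belongs to lineage II, and each serogroup is the one expected. A new phylogeny would add nothing to these assignments.

The laboratory accordingly adds the seven IIb isolates to the four IVb isolates and reports eleven in lineage I and seven in lineage II, with the sequence types listed in support.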